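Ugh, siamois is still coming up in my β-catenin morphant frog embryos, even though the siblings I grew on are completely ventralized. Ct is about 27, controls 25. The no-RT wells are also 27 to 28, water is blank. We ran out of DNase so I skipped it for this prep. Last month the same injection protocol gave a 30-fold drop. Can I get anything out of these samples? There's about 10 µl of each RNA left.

Yes, they're probably salvageable. Your no-RT wells match the morphant signal, so most or all of that siamois is genomic DNA, and the ventralized siblings say the knockdown worked. A 30-fold drop would put the real signal near Ct 30, hidden under that background.

- Borrow or order RNase-free DNase and keep the RNA at −80 °C meanwhile. Treat 5 µl of every sample, including controls, and save the rest.
- Use a 10 µl reaction with about 1 unit of enzyme, typically for 15 to 30 minutes at the supplier's temperature. Stop it with inactivation resin, or add EDTA before heating, as the kit directs. Skip column cleanup to limit losses.
- Repeat the RT with matched no-RT wells. You want those blank or at least five cycles later than the samples. Normalize to odc or ef1a.

If you can't get DNase, try primers spanning an exon junction on your existing cDNA, checking that the no-RT wells go blank. An RT kit with a genomic DNA removal step would also do, if a neighbor has one.

Don't subtract the background or report the apparent fourfold drop, because the morphant and no-RT values are too close. If siamois is undetectable after treatment and the reference gene is fine, report it as below detection.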